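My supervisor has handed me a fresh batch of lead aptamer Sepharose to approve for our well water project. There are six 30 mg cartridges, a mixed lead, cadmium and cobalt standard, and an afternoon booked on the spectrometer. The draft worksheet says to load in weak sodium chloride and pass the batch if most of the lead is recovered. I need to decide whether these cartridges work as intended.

Even the wrong DNA could pass that worksheet, because weak sodium chloride lets divalent metals cling to the backbone and support. I need magnesium chloride alone, 5 mM at pH 6.0, to keep that binding down. I will use it at 4 °C for conditioning, loading 30 ng of each metal and a full 5 mL wash, with a poly-T cartridge alongside. Approval will depend on the EDTA eluates: I want roughly four fifths of the lead from the aptamer, only a tenth from poly-T, and little cadmium or cobalt.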